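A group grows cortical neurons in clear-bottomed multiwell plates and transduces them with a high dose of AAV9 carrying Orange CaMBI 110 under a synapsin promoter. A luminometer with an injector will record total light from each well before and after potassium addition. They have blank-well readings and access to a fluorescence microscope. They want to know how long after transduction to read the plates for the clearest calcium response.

Most people would first try waiting a week, reasoning that light increases with the amount of sensor. That holds only while the sensor works. Overexpressed CaMBI 110 forms puncta, leaving cells fluorescent but weakly luminescent and unresponsive.

Suppose a well contains N expressing cells, of which a fraction f is punctate. Each diffuse cell emits resting light a, and each punctate cell emits a much smaller amount b. The baseline is therefore

B = N[(1 − f)a + fb].

Stimulation raises the output of diffuse cells alone, by a fraction r, so the added light is

ΔL = N(1 − f)ar.

Waiting may raise a, but it also raises f. As f approaches one, the response vanishes however much protein has accumulated. Because a luminometer sums the whole well, affected cells cannot be removed afterward. The procedure must keep f small.

1. Schedule the reading for day 4 after transduction, since aggregation can be widespread a day later. Stagger transductions so that backup plates reach day 4 on their own reading dates.
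2. From day 3, estimate f daily by high-magnification fluorescence. The timing rests on limited qualitative evidence and may shift with dose, so these counts decide the day.
3. Proceed when fluorescence is diffuse and a sister well supplied with furimazine brightens at about 30 mM final potassium.
4. If light is scarce, inspect the cells. Faint, diffuse cultures may gain from another day. Punctate cultures need replacing, with an earlier reading or less virus.
5. Reject punctate wells by appearance before viewing responses, and report the fraction rejected.
6. Subtract the blank to obtain L(t). For short recordings, account for substrate consumption by fitting unstimulated readings to B(t) = (B₀ − P)exp(−kt) + P, with starting level B₀, decay constant k and plateau P. Report L(t)/B(t) − 1.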